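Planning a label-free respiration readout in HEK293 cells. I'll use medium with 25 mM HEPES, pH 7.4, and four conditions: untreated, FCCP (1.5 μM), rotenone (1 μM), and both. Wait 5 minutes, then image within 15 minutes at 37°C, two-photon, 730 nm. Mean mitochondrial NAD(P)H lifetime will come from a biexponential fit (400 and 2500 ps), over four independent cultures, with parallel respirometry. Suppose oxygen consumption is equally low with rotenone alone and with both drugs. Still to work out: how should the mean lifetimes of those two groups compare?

I'll start with what a matrix NADH molecule experiences. Once rotenone blocks complex I, its main route to oxidation closes. Within a few minutes NADH accumulates, the free fraction grows and the mean lifetime shortens. FCCP cannot reopen that route, so redox state alone would suggest similar lifetimes in both groups.

But I need to ask whether the surroundings are also the same. With rotenone alone, glycolytic ATP lets ATP synthase run backwards and export protons, so the matrix should stay fairly alkaline, perhaps a little below its usual pH of about 7.8 to 8. With FCCP added, protons return faster than they can be expelled. Within minutes the matrix approaches cytosolic pH, around 7.2 or lower as glycolysis accelerates. The HEPES holds the medium steady but cannot preserve a gradient across the inner membrane.

Throughout my imaging window, then, the two matrices probably differ by roughly half a pH unit. That is a threefold change in proton concentration, enough to alter dehydrogenase equilibria and NADH binding. Acidification tends to favour NADH oxidation in those equilibria and a larger bound share, lengthening the mean lifetime. With components fixed at 400 and 2500 ps, moving just five percentage points of amplitude changes the mean by about 105 ps, which is substantial beside a respiratory effect of a few hundred picoseconds.

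I also wonder about ATP depletion, since FCCP drives ATP hydrolysis. With glucose available, the cells should remain viable over this short period, although the extra glycolysis would reinforce the acidification.

I therefore expect a longer mean lifetime with both drugs than with rotenone alone, very roughly by 100 ps, despite equally low oxygen consumption. I shouldn't read that as restored respiration. I'll measure matrix pH in parallel with a sensor such as mitochondrial SypHer, and calibrate lifetime against pH in rotenone-blocked cells before interpreting the difference.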